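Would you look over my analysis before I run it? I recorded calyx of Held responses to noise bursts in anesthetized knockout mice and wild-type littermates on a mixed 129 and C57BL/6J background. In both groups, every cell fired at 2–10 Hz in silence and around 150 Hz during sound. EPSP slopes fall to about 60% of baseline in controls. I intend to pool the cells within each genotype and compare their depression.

Pooling cells is the usual approach, and it misleads when fast spontaneous firing has probably depressed some synapses before the sound, as in 129S2 × C57BL/6J hybrids. Your cells all fire well below 20 Hz, with similar rates across genotypes, so that problem is absent. Go ahead with these mice and pool as planned. For each cell, divide the mean maximum EPSP slope over the burst's last 50 ms by its pre-sound baseline. Compare genotypes with mouse as a random effect, and report the difference with its confidence interval.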